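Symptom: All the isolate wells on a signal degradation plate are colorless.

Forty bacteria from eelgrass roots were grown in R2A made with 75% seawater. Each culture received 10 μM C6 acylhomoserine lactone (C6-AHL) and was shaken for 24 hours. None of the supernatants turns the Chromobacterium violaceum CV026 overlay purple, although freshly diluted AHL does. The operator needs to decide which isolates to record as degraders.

The AHL spent a day in seawater R2A, which can erase the halo even when sterile. A fresh standard cannot reveal this, so record no positives yet.

Regrow the isolates in R2A, spin 0.5 mL at 7,000 × g for 5 minutes, and draw off all the liquid. Take up each pellet in 0.5 mL of phosphate-buffered saline with 10 μM C6-AHL, shake overnight at 30°C, and replate the supernatants. Incubate the same AHL buffer without cells, and score halo loss only when that control is plainly purple.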